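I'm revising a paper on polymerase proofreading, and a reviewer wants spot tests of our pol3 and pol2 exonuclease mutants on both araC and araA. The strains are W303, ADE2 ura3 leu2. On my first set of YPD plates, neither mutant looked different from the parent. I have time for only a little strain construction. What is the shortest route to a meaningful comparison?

Give all three strains one LEU2 construct expressing human adenosine kinase and human deoxycytidine kinase. Your plates cannot yet tell you about proofreading, because unmodified yeast converts too little of either drug to its monophosphate. Borrowing the transporter-plus-one-kinase layout from labelling strains is tempting, but deoxycytidine kinase is a mediocre activator of araA, and you can get adequate uptake without a foreign carrier.

To do so, repair ura3 and switch to defined plates that omit thiamine, adenine, uracil and leucine. Spot a threefold series, include the parent without kinases, and allow five days.

Try 10 and 20 μM first. Expect the Pol δ mutant to respond at lower doses than the Pol ε mutant. Those concentrations are a guide from strains that also express hENT1 and thymidine kinase, so widen the range as needed to inhibit pol3 cells without harming the parent.

For the reviewer, include blots of both kinases and a gemcitabine plate, where mutants and parent should suffer about equally. Add hENT1 if verified expression still yields little sensitivity.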